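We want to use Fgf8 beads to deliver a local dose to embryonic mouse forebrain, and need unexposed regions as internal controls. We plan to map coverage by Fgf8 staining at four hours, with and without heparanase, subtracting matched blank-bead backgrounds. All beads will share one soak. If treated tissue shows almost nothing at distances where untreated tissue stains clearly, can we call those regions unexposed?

Most people would ask whether the enzyme changes background fluorescence, but your matched blanks cover that.

What concerns me is that you are inferring a whole history from its end. When material is being lost throughout an experiment, the condition with most at the start can have least at the finish. In pooled stem cell screens, the strongest differentiation factors act within a day, but their cells then grow slowly and die, so a late harvest can miss the best hits.

Your blank regions could be like those missing hits, and you could end up using exposed cells as unexposed controls. In heparanase-treated forebrain, the Fgf8 profile is actually higher than control at one hour, although almost nothing remains at four. Nor does a shared soak keep the sources equal. Beads in treated tissue lose roughly half their signal over that period, perhaps because the protein leaves faster or is less stable.

Map coverage at one and two hours as well. In every explant, measure a narrow band inside the bead's rim, taking a shorter exposure for all groups if it saturates. Blame the tissue for poor coverage only at times when the rims match, and reject as a control any region that stains earlier.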